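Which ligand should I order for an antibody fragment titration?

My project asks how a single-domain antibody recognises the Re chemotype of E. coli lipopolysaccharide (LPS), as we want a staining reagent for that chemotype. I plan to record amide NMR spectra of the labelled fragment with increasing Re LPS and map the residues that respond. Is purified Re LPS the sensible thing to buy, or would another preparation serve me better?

Yes, buy the Re LPS. There is a reason to choose differently when the question is simply where a protein binds LPS in general. With soluble E. coli LPS transport proteins, smooth LPS, which has the O-antigen, gives small shifts that can be mapped, while rough LPS can look inert even in detergent. Someone who picks a rough form just for convenience can therefore overlook a binder.

Your project, though, is about recognition of Re itself. Smooth LPS has additional core sugars as well as the O-antigen, so a map made with it would describe an interaction with a different molecule.

Run an ordinary titration. Record the free fragment, add ligand in small increments, and make matching buffer additions to a control, including any detergent in the stock. Follow peak heights along with positions. Disappearance of signals throughout the fragment would not locate a site, and an unchanged spectrum would call for another assay before you excluded binding. If you get clustered shifts that grow with dose while the peaks stay strong, build your Re map from those.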